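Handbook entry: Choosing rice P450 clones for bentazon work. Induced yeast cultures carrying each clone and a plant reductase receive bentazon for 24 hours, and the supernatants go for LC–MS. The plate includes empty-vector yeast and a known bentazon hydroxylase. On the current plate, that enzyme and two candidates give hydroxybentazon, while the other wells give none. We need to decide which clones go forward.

1. Check the substrate against the format, because intact yeast can miss nicosulfuron oxidation, and microsomes can miss pinoxaden or clodinafop oxidation. Those blanks call for the other format. Bentazon works in intact cells.
2. Check the positive control, because only turnover of the same herbicide validates a format. Here it oxidized bentazon on the same plate.
3. Compare candidates with the empty vector to exclude yeast background.
4. Advance the two producers and record the others as not detected. Nothing here calls for preparing microsomes.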